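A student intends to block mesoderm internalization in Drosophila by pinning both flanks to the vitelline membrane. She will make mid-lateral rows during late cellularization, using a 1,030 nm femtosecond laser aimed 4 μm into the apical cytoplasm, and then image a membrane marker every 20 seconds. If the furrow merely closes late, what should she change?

The obvious worry is that the pins go in too late, but cellularization precedes the movements she wants to stop.

More important is that a joint made at rest is trusted to survive under stress. When such a joint loosens, measurements go on being credited to an arrangement that no longer exists. In binding assays, for example, antigen can apparently release antibody fragments from a sensor chip, by an unknown mechanism, and their loss is misread as faster unbinding of the antigen.

Here the joint is the cauterized row, and the stress comes from the folding mesoderm. Late closure would suggest that the furrow can manage with stationary flanks, when they may have come loose.

Experience shows that depth decides this. A focus 2–5 μm inside the tissue restrains it only temporarily, whereas one at the boundary between epithelium and membrane holds throughout invagination. She should move to that boundary, refocus along its curve, and use about 200 mW at the back aperture for 40 ms per exposure. Kymographs across both rows should then show stationary flanks while ventral cells constrict without internalizing.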